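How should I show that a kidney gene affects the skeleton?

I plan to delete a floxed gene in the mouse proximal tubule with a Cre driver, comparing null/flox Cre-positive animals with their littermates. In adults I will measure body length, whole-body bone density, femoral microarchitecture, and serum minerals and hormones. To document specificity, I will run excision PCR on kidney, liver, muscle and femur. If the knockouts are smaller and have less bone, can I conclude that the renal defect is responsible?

Not from that panel, because a femur cannot speak for the spine. With floxed Fgfr1, the proximal tubule driver γGT-Cre gives an excision signal in spine while long bone tests negative. That signal rests on very little evidence, but the phenotype is clear. The knockouts are small, most have curly tails, and somewhat under half have deformities such as wedged or fused vertebrae. Nobody knows why. Deletion in cells that guide spinal development, tubule dysfunction and the transgene itself are all possibilities.

This is known for one line in adult C57BL/6J mice, so find out how your own cross behaves.

1. Most importantly, give spine its own excision PCR, alongside kidney and long bone, in several animals with Cre-negative controls. Use Cre-positive flox/+ mice. Your null/flox animals carry an inherited excised allele in every tissue, which would mimic new excision.
2. Look at tails and radiograph spines throughout the cohort, since a few sampled mutants could all be unaffected. Give malformation frequency for each genotype, including Cre-only and Cre-negative null/flox controls.
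3. Present limb data apart from spinal and whole-body data, together with your minerals and hormones. Deformed vertebrae could distort length and whole-body density whatever their origin, by an amount that isn't established. Do not assume that a PCR-negative femur is normal, either. The γGT-Cre Fgfr1 knockouts have an unexplained loss of femoral trabecular bone.

A negative, normally formed spine lowers the concern, although bulk PCR can miss rare recombined cells. If you cannot sample spine, list what you tested and state that spinal deletion is not excluded.

If the spine is either positive or malformed, report spinal measurements, length and whole-body density as potentially confounded. The first thing to try is an independent proximal tubule driver that tests negative in spine. Hold off crediting the kidney until the skeletal change persists with a comparable renal defect.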